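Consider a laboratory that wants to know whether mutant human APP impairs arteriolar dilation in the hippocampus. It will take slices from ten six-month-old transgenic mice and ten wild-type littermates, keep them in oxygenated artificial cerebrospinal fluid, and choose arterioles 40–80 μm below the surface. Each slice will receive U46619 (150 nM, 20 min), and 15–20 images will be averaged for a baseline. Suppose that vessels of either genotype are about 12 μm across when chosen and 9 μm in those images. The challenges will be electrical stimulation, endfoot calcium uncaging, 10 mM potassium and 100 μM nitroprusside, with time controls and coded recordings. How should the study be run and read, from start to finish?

U46619 activates thromboxane receptors, giving unpressurised arterioles tone from which to relax. Unequal tone could mimic a genotype effect, but both groups narrow from 12 to 9 μm, so they start with the same 25% constriction. We therefore maintain U46619, apply the challenges with recovery between them, and give nitroprusside last. We express dilation as a percentage of baseline, correct for time-control drift, and compare mice before decoding genotype. A deficit with electrical stimulation alone points to neurons or their signalling to astrocytes. If uncaging also fails but potassium works, we suspect endfoot output. Weak potassium responses implicate vascular potassium sensing, and weak nitroprusside responses suggest impaired smooth muscle relaxation.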